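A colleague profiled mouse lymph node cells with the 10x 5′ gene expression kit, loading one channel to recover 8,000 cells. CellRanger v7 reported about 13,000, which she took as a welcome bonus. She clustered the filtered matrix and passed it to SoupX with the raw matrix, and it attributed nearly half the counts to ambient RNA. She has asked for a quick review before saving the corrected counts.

Hold the correction. The surplus calls may be nearly empty droplets, which can inflate SoupX's estimate severalfold and make it strip real expression. Plot a histogram of log UMIs per called barcode. If there is a separate low peak, rerun CellRanger with `--force-cells=9600`, about 20% above expected recovery. Part of that peak should remain, so raise the number if it disappears. Then remove barcodes below this library's trough, unless they have distinctive markers, recluster and rerun SoupX. The margin is only lightly tested, so confirm that nearby caps give similar estimates.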